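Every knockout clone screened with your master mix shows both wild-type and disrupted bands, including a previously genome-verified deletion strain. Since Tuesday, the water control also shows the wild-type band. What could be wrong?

The band in your water control points to contamination with wild-type DNA, so these clones cannot be scored yet. The likely sources, in order, are:

- Earlier PCR product may have reached your water or primers. Replace both, especially anything opened around Tuesday.
- Pipettes or the bench may carry amplicon. Clean with 10% bleach, rinse, and use filter tips away from the gel area.
- The master mix tube may be contaminated. Try an unopened one.

Run water controls with everything fresh, then swap old reagents back individually. If the band follows unopened mix, send us the lot number.

Rescreen with fresh templates once the blanks are clean and your verified deletion gives only its expected band. Clones still showing both need restreaking and checking for a single crossover.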